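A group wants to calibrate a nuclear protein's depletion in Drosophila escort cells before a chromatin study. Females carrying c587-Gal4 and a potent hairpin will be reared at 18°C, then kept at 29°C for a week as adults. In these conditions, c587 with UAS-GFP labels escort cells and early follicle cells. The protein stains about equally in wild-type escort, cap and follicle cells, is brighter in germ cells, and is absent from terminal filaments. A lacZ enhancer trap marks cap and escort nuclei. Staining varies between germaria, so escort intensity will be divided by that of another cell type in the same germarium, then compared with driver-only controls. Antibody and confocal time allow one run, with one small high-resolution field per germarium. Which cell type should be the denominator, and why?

The denominator has to share the escort cells' staining conditions while escaping the knockdown. Terminal filaments have no signal to divide by. Early follicle cells express the driver, and older ones descend from them and lie outside a small field. That leaves cap cells and germ cells.

Cap cells look attractive because they are nearby, marked by lacZ, similarly bright and negative for GFP. However, adult GFP shows where the driver is active around the time of dissection. It does not show where the hairpin acted earlier. The c587 driver is broadly active in the developing ovary's somatic cells, including precursors of cap cells, and you describe no Gal80 to restrain it. Rearing at 18°C reduces Gal4 activity without abolishing it, which matters with a potent hairpin.

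Cap cells could therefore enter adulthood already depleted. They might recover during the week, but that depends on how quickly they make the protein, which you do not know. Any remaining deficit would lower the denominator and make escort depletion look weaker than it is.

Germ cells belong to a separate lineage that this driver should not reach, and hairpin silencing in flies generally stays within the expressing cell. Their greater brightness cancels in the comparison with driver-only controls, provided the detector is not saturated. Escort defects can disturb germ cell differentiation, so averaging over all stages could mislead. Using those that touch the cap limits that problem and keeps everything within one field.

I would divide by the germline stem cells, identified as the large, lacZ-negative nuclei directly beside the cap cells. Set the exposure so that these nuclei remain unsaturated, and check in the same images that their raw intensity is broadly similar between genotypes across germaria. I am fairly confident this is the safer denominator, though cap cell depletion is a risk I have inferred and not an established result.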